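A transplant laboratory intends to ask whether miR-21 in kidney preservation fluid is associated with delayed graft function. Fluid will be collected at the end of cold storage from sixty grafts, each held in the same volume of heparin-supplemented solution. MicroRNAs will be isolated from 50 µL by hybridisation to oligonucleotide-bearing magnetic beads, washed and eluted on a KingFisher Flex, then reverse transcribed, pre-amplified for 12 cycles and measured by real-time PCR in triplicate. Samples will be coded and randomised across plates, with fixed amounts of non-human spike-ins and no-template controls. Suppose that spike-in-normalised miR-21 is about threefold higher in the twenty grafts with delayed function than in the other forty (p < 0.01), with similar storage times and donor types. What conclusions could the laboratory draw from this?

Heparin inhibits reverse transcription and PCR, so carry-over is worth considering. Here, however, the microRNAs are captured by sequence-specific hybridisation and washed, which should leave most heparin behind. Every graft is also held in the same volume of the same solution, and the spike-ins would register and largely correct any remaining inhibition. To create a threefold difference, about 1.6 PCR cycles, heparin would have to suppress miR-21 more than the spike-ins, and do so preferentially in grafts that went on to function promptly. Nothing suggests such a pattern.

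Coding and randomisation guard against plate effects, while the similar storage times and donor types make those factors unlikely explanations.

The laboratory can conclude that higher miR-21 in preservation fluid at the end of cold storage is associated with delayed graft function, with levels about threefold higher in affected grafts in this cohort. That makes it a candidate pre-implantation marker, whose accuracy for individual kidneys can next be assessed in an independent series.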